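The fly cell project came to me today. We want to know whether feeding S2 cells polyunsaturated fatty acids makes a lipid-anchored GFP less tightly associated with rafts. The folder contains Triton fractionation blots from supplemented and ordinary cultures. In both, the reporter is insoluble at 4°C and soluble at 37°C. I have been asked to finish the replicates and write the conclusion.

I can't conclude "no effect" yet. Ice may spare a feeble association and warmth dissolves a sturdy one, so repeating those conditions could miss the same difference again. I need a point between them where ordinary cells barely begin releasing reporter. I'll scout several temperatures near 20°C, as I have no assurance that value suits flies. Then I'll lock the block setting and incubation time, extract three independent cultures per diet, and compare pellet/soluble ratios by Welch's t-test. If supplementation lowers the ratio only there, I'll call the association weakened.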